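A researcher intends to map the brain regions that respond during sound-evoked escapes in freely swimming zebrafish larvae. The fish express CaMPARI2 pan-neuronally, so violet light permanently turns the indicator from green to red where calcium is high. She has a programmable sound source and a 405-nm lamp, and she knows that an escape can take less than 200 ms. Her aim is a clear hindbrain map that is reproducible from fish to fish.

**Question 1. Should her pulse begin 250 or 750 ms after the sound, and why?**

Her default should be 750 ms. The earlier time is appealing because it seems to catch calcium before it decays, and it does label responding regions. But the same light given later produces up to about twice the enrichment in the leading hindbrain regions, with better agreement among fish. Slow calcium buildup and a slow indicator could explain this, as could swimming or arousal that follows the escape. She should accordingly read the map as activity associated with the sound, which may include more than the first burst.

**Question 2. How should she collect and analyze the data?**

She should follow every stimulus with a 405-nm pulse lasting 250 ms, timing its start from the stimulus. Signal builds over repeated trials, and a workable schedule is 100 stimuli at 45-s intervals, with about 1.1 W/cm² measured at the sample. Controls receive the same sounds and light, except that each pulse ends as the sound begins. She must confirm that the groups escape at similar rates, since larvae see the flash and its timing can affect what they do. For each region in each fish, she then calculates:

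Relative labeling = regional red/green ratio ÷ median red/green ratio of that region in controls.

**Question 3. What should she do before committing to the full experiment?**

She should verify the timing in her own preparation, because the outcome is not the same in every lab. After listing the regions she will judge, she gives separate groups identical pulses starting at 250 or 750 ms, all in one session, and normalizes both to a single pre-stimulus control group. The onset that enriches the listed regions more strongly and uniformly goes into her protocol.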